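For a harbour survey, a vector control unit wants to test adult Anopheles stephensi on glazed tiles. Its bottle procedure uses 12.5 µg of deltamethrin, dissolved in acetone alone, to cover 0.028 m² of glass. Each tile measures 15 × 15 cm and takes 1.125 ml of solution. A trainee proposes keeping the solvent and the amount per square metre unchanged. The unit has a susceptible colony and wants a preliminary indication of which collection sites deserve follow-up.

The deltamethrin is dissolved in acetone alone, which places it among the insecticides that perform about equally in bottles and on tiles at the same dose per area.

**1. Is there a reason to reject the trainee's proposal?**

No. The large loss of potency on tiles arises with compounds that need the adjuvant MERO, namely neonicotinoids and flupyradifurone. Those can be around 10 to 200 times weaker, so their adjuvant level must be settled and their dose recalibrated over several orders of magnitude. This pyrethroid recipe contains no MERO, and the unit can proceed with the ordinary area conversion.

**2. How are the tiles prepared and used?**

First, divide the mass in the bottle by its area: 0.0125 mg ÷ 0.028 m² gives 0.446 mg/m². Next, multiply by the tile area of 0.0225 m² to obtain about 0.010 mg per tile. Finally, divide by 1.125 ml to obtain a coating concentration of about 0.0089 mg/ml.

Spread that volume evenly on each tile and prepare acetone-only blanks in the same way. Let the tiles dry for an hour, expose the mosquitoes for 30 minutes, move them to clean holding cups with sugar solution, and record deaths at 24 hours. Use the same volume and timings for every site, and run the susceptible colony and standard bottles alongside the harbour samples.

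**3. How should the results be read?**

If mosquitoes on the blanks stay healthy and the susceptible colony dies on treated tiles, harbour survivors indicate possible resistance and their sites deserve follow-up. If colony mosquitoes survive, check the stock, coating and timings before interpreting anything, as with any bioassay. Agreement between the surfaces is approximate, and tiles have no validated discriminating doses. The unit can therefore use them to prioritise sites while relying on the standard bottles for its formal resistance report.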